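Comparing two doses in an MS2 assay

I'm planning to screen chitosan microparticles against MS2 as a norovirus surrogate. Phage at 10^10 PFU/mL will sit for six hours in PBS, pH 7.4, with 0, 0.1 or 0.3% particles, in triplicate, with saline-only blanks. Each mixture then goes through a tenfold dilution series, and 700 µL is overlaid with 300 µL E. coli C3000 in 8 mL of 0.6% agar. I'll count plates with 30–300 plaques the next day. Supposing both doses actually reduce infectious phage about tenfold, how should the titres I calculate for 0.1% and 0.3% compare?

The comparison depends on what reaches the plates that are actually counted. A tenfold reduction from 10^10 PFU/mL leaves about 10^9 PFU/mL. Plating 0.7 mL of the 10^-7 dilution would then give about 70 plaques, while the neighbouring dilutions would give about 700 and 7, both outside the counting range. The untreated phage would give about 70 plaques at 10^-8.

Chitosan is antibacterial, so carried-over particles could in principle weaken the lawn and distort counts, more so at the higher dose. That would probably require at least micrograms per millilitre in the overlay. The 0.3% mixture contains 3 mg/mL, which falls to 0.3 ng/mL at 10^-7. Only about 0.2 ng therefore enters a 9 mL overlay, roughly five orders of magnitude too little to matter, and chitosan is also less active near neutral pH. Any effect on the lawn would be confined to the least diluted plates, which would be uncountable anyway.

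A second possibility is that particles bind phage, so that several viable phage form one plaque, or bound phage are released during dilution. This matters when deciding whether a measured drop reflects inactivation or sequestration. Here, however, both doses are assumed to cause a real tenfold loss of infectivity, and nothing given suggests enough additional clumping to separate them.

The calculated titres should therefore be about the same, near 10^9 PFU/mL for both 0.1% and 0.3%, and about one log below the untreated control. Each should come from roughly 70 plaques on the 10^-7 plates, dividing the count by 0.7 mL and multiplying by 10^7. Counting noise alone is about 12% per plate at that level, so a small gap between the doses would not indicate a difference in potency.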